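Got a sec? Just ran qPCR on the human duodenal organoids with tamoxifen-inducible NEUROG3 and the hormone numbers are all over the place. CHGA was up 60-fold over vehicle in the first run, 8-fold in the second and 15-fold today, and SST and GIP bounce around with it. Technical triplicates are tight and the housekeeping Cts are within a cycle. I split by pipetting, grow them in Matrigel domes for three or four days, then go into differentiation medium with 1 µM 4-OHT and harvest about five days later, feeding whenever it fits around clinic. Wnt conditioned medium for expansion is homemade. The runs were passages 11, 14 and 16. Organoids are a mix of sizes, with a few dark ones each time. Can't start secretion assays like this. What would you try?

My best bet is that the organoids are in a different state at each induction. The markers move together and the qPCR looks sound, so the number of endocrine cells is probably what varies. Dissociate to small fragments with TrypLE, strain, seed a fixed amount per dome with 10 µM Y-27632 and induce on the same day every time, skipping wells with many dark organoids.

Next is 4-OHT exposure, since irregular feeds change the pulse and stocks lose potency. NEUROG3 normally acts briefly, so redosing at each feed could lower your yield. Use single-use aliquots kept dark, give 1 µM for a fixed 48 hours, wash it out and harvest at exactly 120 hours. Inducing Wednesday, changing medium Friday and harvesting Monday may fit around clinic. Continuous induction may suit your line as well or better, so keep a few wells on 4-OHT throughout to check.

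Third is Wnt batch variation or carryover. Use one pooled batch and wash the domes before differentiation.

To separate these, run two independent splits side by side, with three wells per condition, and measure NEUROD1 at 48 hours, plus LGR5 and MKI67 at day zero. Differing baselines implicate the split or Wnt, while matching baselines with variable NEUROD1 implicate induction. If it persists, thaw an earlier passage and try surrogate Wnt.

First, though, look at your existing vehicle Cts. If CHGA is in the thirties, a wobbling baseline could explain much of this, so compare induced samples directly against housekeepers.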